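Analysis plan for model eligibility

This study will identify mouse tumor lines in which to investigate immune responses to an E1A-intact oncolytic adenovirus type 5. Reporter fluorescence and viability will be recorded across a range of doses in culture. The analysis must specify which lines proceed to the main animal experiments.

Negative culture results will not trigger exclusion, because B16 exposed to ZD55 lacks appreciable fluorescence or killing despite expressing E1A and forming subcutaneous tumors that respond strongly to injection. That pairing qualifies automatically.

Other pairings will undergo a small pilot, chosen for directness rather than demonstrated superiority. Immunocompetent mice bearing tumors of about 80 mm³ will receive five daily intratumoral doses of vehicle or 7.5 × 10^8 PFU in 50 μL. E1A, MHC I and CD80 are unvalidated predictors and will not determine eligibility. Lines showing reduced tumor growth relative to vehicle will proceed.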